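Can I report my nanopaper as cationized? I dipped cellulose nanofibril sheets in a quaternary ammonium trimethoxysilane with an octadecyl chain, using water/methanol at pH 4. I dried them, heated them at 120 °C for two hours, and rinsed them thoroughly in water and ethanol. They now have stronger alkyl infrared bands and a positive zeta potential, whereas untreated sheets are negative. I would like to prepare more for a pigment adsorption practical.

Signals like yours arise when silane stays in the sheet as the solvent evaporates and then condenses in the oven. The retained alkyl chains give the infrared bands, and the ammonium groups reverse the surface charge.

Treatment at pH 4 can fail when fibrils are washed before drying and curing. Condensation is slow at that pH, which probably explains why an early wash can remove almost all the silane. For that workflow, the remedy is about a day of reaction near pH 8.

Your sheets were cured before their first rinse, so the silane had already had its chance to become fixed. Keep your pH 4 procedure and make the next batch the same way. Raising the pH would risk aggregates without solving any problem you have.

You can report a cationic surface that withstands your water and ethanol rinses. Include the untreated control, and point out the bands near 2850 and 1467 cm⁻¹. Describe the sheets as silane-modified, since these measurements cannot tell covalent attachment to cellulose from an insoluble polysiloxane coating.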